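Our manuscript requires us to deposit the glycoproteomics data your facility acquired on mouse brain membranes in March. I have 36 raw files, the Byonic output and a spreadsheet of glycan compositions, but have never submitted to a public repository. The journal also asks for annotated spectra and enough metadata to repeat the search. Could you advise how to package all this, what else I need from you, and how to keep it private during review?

I'd use PRIDE, which gives you a ProteomeXchange accession and keeps the data private during review. Register, then upload with its submission tool, allowing a week or two for transfer and validation.

Include all 36 raw files, the Byonic results, any peak lists, the exact FASTA and glycan database searched, and your spreadsheet. Add a table linking each raw file to its animal, condition, replicate and fraction, ideally in SDRF format. A complete submission needs mzIdentML with matching spectra. If the glycan modifications won't validate, a partial submission with native Byonic files is usually acceptable, but check the journal's policy.

From us, you need the LC and acquisition methods, including fragmentation settings, and details of any sample preparation we did. Whoever ran the search should supply the Byonic version and parameter file, plus the score and FDR filters applied afterwards. The MIRAGE guidelines make a useful checklist.

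For annotated spectra, export the best match for each reported glycopeptide from the Byonic viewer as PDFs, and include them in the deposit. Report glycans as compositions and flag ambiguous sites, since the spectra rarely establish full structures.

Put the accession in your data availability statement and send the editor the reviewer access details, testing them yourself first. Once the paper is accepted, ask PRIDE to release the dataset.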